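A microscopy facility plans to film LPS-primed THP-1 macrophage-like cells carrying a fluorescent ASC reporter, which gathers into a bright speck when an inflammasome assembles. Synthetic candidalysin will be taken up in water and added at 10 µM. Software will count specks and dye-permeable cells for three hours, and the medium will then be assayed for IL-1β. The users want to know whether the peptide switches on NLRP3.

**Question 1. Why might even convincing specks leave their question unanswered?**

The microscope records the response to everything in the well. Candidalysin in water leaves particles 2–10 µm across, and insoluble material carries most of its activity. In THP-1 cells, this preparation at 10 µM releases IL-1β through NLRP3. Peptide started in DMSO is about as cytotoxic at 1 µM, yet releases IL-1β without needing NLRP3. Specks could therefore say little about dissolved peptide. The solvent effect is known from IL-1β and cytotoxicity measurements with one supplier's material, so speck counts need those readouts alongside them.

**Question 2. How should the wells be set up?**

Dissolve the dry powder directly in neat DMSO, adding 302 µL per mg for 1 mM. Treat in serum-free medium with 1% DMSO throughout, including vehicle wells. Pilot doses up to 10 µM for three hours, measuring IL-1β and LDH, and plan to film at around 1 µM or below. Expect less IL-1β at 10 µM than at 1 µM, possibly because of cell damage.

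**Question 3. What must be checked before naming the pathway?**

Laboratories get differing results, so examine the facility's own lot. View water and DMSO preparations at 10 µM beside vehicle at 200×. If particles appear, spin 100 µL of stock at 100 × g for five minutes. Assay the top 80 µL undiluted and the bottom 20 µL diluted fivefold to see whether activity sediments.

Next, test both preparations at 0.1, 1 and 10 µM with matched DMSO, with and without an hour's pretreatment with 2 µM MCC950. Include nigericin to show that this NLRP3 inhibitor works. Credit dissolved candidalysin with activating NLRP3 only if MCC950 also lowers the response to a preparation without microparticles.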